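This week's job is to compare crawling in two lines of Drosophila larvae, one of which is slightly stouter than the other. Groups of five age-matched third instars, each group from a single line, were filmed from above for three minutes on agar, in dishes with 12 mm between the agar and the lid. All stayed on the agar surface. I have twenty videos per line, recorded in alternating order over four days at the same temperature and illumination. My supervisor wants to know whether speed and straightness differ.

These data arise when a tracker finds each larva's centre in every frame and joins the positions into paths. The paths reflect both the animal and whatever physically restricts it. That matters when adult flies are filmed under a very low lid to stop them overlapping. They can still walk, but their movement changes, and larger flies are probably affected more, so a shared chamber can produce a group difference.

Here the gap is 12 mm, and a larva is only about a millimetre thick. All remained on the agar, so even the stouter line was nowhere near the lid. Ceiling confinement cannot explain a difference, and recording at a second height would add nothing useful. I will run the ordinary analysis.

1. I will convert pixels to millimetres and overlay tracks on a sample of videos from each line to check detection.

2. I will drop frames in which larvae merge into one outline, using the same rules and smoothing for both lines. I will check how much footage each line loses.

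3. I will calculate speed as distance travelled divided by tracked time. Straightness will be net displacement divided by path length in windows of fixed duration, so that longer tracks do not score differently merely because of their length.

4. I will average each measure over the larvae in a dish. Animals sharing a dish are not independent, which leaves twenty observations per line. Correcting a few videos by hand will show whether tracking errors move those averages.

5. I will plot the dish means, fit each measure against line and recording day, inspect the residuals, and report the line differences with 95% confidence intervals.

If the lines differ, I will describe that as a difference in crawling under these assay conditions. The existing recordings are suitable for the question.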